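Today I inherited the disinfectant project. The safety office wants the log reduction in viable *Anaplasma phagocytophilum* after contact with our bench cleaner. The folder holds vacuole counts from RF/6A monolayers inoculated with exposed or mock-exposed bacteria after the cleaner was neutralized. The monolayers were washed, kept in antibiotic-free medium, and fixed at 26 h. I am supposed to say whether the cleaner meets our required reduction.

The arithmetic is just log₁₀(mock titer ÷ exposed titer), but do I have real titers? I need one vacuole per surviving infectious unit. These plates ran about eight hours past the start of release at 18 h, so some original vacuoles will have emptied and others will be their offspring. Counts could be about fourfold low, or 0.6 log. I cannot assume that cancels, particularly where a few survivors could drop below detection.

I will rerun both arms with fresh bacteria and equal handling times, plating twofold dilutions immediately. The essential change is adding chloramphenicol at 105 µM to every assay well at 16 h and leaving it there. With bacterial protein synthesis stopped, the vacuoles should stay intact until I fix at 24 h.

For each arm, I will scale the mean P44-positive, DAPI-positive count from field to well, multiply by the dilution, and divide by the volume plated. Only then will I take the ratio.

The timing has support from one strain only, so I should first test hourly supernatants on fresh cells and confirm that my addition precedes release by about two hours.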